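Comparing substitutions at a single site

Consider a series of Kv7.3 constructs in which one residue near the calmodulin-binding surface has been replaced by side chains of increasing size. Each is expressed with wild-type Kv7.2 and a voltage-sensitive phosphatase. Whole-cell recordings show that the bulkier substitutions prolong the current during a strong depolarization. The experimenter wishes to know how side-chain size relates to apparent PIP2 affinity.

Most workers would plot decay half-time against size and read longer times as tighter binding. This assumes that channels equilibrate rapidly with PIP2, or that only unbinding changes. Otherwise the trend may be inverted, and receptor-driven depletion can repeat the error.

The deciding measurement is how much current is missing at resting PIP2. With channel DNA and subunit ratios fixed, determine density at +40 mV in the presence and absence of the lipid kinase PIP5K. Plot F = mean density with kinase / mean density without. A low basal density, normal surface expression and a large F with full rescue indicate lower apparent affinity. Partial rescue is ambiguous, and a pore mutant provides a useful control.

Characterize kinetics in separate phosphatase-expressing cells. Apply −20 mV for 2 seconds, +100 mV for 10 seconds and −20 mV for at least 30 seconds. Report decay and recovery half-times without deriving a dissociation constant.

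Because inverted rankings rest on very few mutants, check the extremes of the series with diC8-PIP2 concentration-response curves in excised membranes.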